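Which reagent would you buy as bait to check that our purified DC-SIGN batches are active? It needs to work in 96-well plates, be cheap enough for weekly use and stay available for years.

I'd buy Saccharomyces cerevisiae mannan. It is a standard DC-SIGN ligand, coats plates directly and is cheap enough that one gram will last for years. Buy a single lot, keep the powder dry and freeze aliquots of a 1 mg/ml stock.

Coat high-binding plates overnight at 4 °C with 100 µl of 10 µg/ml mannan in carbonate buffer, pH 9.6, and block with 1% BSA. Titrate DC-SIGN in threefold steps from 10 µg/ml in TBS with 2 mM calcium chloride and 0.05% Tween. Keep calcium in the washes and detection steps too, and detect through the tag or with an antibody that doesn't block the binding site. Wells with 10 mM EDTA should fall to background.

Run a frozen reference batch on every plate and compare EC50 values, since one saturating concentration can hide a substantial loss of activity. Agreement within twofold is a reasonable starting limit.

Yeast invertase is a good, cheap substitute if mannan coats unevenly. Lewis X polyacrylamide is better if you specifically need to check fucose recognition, though it costs more and has fewer suppliers. All of these work best with the tetrameric ectodomain or an Fc fusion, so if you make the isolated carbohydrate recognition domain, cluster it with the detection antibody first.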